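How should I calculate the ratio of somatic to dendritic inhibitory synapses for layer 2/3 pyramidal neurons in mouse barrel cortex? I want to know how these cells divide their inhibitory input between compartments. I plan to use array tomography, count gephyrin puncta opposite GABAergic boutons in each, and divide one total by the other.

Your ratio would come out low. Gephyrin misses about 10–15% of dendritic inhibitory synapses but a fifth to a third of somatic ones, so the losses do not cancel. In both compartments, count sites with GAD, VGAT and synapsin on at least two consecutive sections and neighbouring GABA-A receptor α1 on at least one. This practical, unbenchmarked rule captures only synapses with detectable α1. Not all labs see the same gephyrin shortfall, so check yours by scoring it afterwards. Calculate the ratio from the receptor-defined totals.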